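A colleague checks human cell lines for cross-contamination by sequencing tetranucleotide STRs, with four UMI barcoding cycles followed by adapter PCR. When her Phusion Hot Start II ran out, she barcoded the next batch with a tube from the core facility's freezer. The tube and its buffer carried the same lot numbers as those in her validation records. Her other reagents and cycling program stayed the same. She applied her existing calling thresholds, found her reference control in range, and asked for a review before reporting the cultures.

Her use of the existing thresholds is correct.

Thresholds need remeasuring when the polymerase or its lot changes. Stutter comes from strand slippage, and even enzymes that share proofreading and a DNA-binding domain can differ about twofold in how much they produce. A change in the short barcoding step deserves particular attention, since it can affect stutter more than a change in the adapter PCR. An early slip can also take over a UMI family, so consensus lowers stutter without closing the relative gap between enzymes. Had she borrowed a different polymerase, she would have needed to run known single-source DNAs with both, holding the adapter enzyme fixed, and derive new thresholds.

Here the lot numbers settle the matter. She used another tube of the validated enzyme and buffer under the validated conditions, so the batch can go through the ordinary review.

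1. Confirm that the negative control is clean and that the reference DNA gives its known genotype.
2. Check that the fraction of reads assigned to STRs and the coverage at each locus meet the usual acceptance limits.
3. Group reads by UMI, and form a consensus for each family with at least three reads.
4. At each locus in the reference, divide the counts one repeat short, one repeat long and otherwise erroneous separately by the total assigned count. These proportions should lie within the established ranges, as her control check indicates.
5. Apply the existing thresholds to the cultures, and compare each profile with the one on file.
6. Follow up any unexplained allele above threshold as usual, and record the borrowed tube on the batch sheet.

No enzyme comparison or fresh calibration is called for. Once these routine checks are signed off, she can report the cultures.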